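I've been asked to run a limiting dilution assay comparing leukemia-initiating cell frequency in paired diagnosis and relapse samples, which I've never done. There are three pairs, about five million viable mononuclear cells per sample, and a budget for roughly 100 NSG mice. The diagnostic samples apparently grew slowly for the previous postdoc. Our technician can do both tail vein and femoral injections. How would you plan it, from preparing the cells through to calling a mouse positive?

I'd use 16 mice per sample, with four at each of four doses: 500,000, 50,000, 5,000 and 500 cells. That takes 96 mice and about 2.2 million cells per sample, leaving room for losses. Run one pair first so you can shift the doses, and check the postdoc's records for what engrafted and when.

Thaw with DNase, deplete CD3 cells with beads to prevent graft-versus-host disease, and skip CD34 selection. Measure blast percentage so you can express frequencies per viable blast. Transplant both halves of a pair on the same day into randomized 6 to 10 week old females, 24 hours after about 2 Gy or 25 mg/kg busulfan. I'd inject intrafemorally, in 20 µL with analgesia, because it's more sensitive at low doses. Tail vein is fine for proven strong engrafters, but don't mix routes.

If brief OKT3 antibody pretreatment is your only T cell control, use tail vein throughout. In bone, the coated T cells can survive and cause graft-versus-host disease before your slow diagnostic samples engraft. This varies between labs, so check blood CD3 monthly in the first pair.

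Use one endpoint for both samples, around 20 to 24 weeks, since stopping early would mistake slow growth for low frequency. Analyze the injected femur and other bones separately. Define positive beforehand as at least 0.1% human CD45 and CD33 double-positive cells in the injected femur (pooled marrow for tail vein), without a substantial CD19 population, and confirm the patient's mutation in doubtful grafts. Count early leukemic deaths as positive and exclude unrelated ones.

Analyze each pair in ELDA and report confidence intervals. This design will generally resolve only differences of about fivefold or more.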